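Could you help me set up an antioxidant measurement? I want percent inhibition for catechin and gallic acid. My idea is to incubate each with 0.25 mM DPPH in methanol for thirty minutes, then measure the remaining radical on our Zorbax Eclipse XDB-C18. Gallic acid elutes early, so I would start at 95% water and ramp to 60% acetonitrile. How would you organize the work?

Test the reagent by itself before preparing any samples. An unbuffered gradient with that much water converts DPPH to DPPH-H on C18. The extent varies, but even 1 mM can vanish, so a small peak at 0.25 mM would not demonstrate scavenging.

Make up the eluents without acetic acid, which degrades the radical. Inject fresh 0.25 mM DPPH using your ramp, then using isocratic 60% acetonitrile, at equal flow and volume. Measure radical at 517 nm and DPPH-H at 330 nm. Matching radical areas and radical/DPPH-H ratios mean you can keep your recipe.

If the ramp lowers the radical and raises DPPH-H, run DPPH alone at 0.5, 1, 1.5, 2 and 2.5 mM on the ramp. Find where the ratio flattens, making sure detector saturation isn't responsible. Try that plateau first, for instance a final 2.5 mM if it starts at 2 mM, and redo the paired injections.

When they agree, run both compounds with a DPPH-only control on the same ramp, and report inhibition as 100 × (control area − sample area)/control area.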